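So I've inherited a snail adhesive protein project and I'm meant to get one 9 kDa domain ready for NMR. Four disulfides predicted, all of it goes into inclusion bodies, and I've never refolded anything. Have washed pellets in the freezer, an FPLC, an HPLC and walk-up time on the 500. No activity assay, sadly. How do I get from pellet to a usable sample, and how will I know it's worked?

I'd refold by dilution in a redox buffer, working unlabeled first.

1. Dissolve in 6 M guanidine, 50 mM DTT, pH 8.5, then acidify and desalt.
2. Dilute to 0.05 mg/mL in cold Tris, pH 8.5, with 0.5 M arginine, 2 mM reduced and 0.5 mM oxidized glutathione. Screen ratios and pH on small aliquots for one to three days.
3. Follow by reverse phase HPLC, looking for one sharp, usually earlier peak. Scale up and purify it.
4. Confirm an 8 Da loss and a monomer by gel filtration.
5. Run a 1D proton spectrum. Amides beyond 8.5 ppm and methyls below 0.5 ppm are your best evidence, since scrambled disulfides have identical mass. Confirm a single HSQC peak set after labeling.

If it looks unfolded, aggregation may be broadening away a folded domain's dispersed peaks. Before abandoning the prep, see whether they appear in a much longer HSQC at about 20 μM with up to 10 mM CHAPS.

If refolding fails, try periplasmic expression, SHuffle cells or Pichia secretion.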